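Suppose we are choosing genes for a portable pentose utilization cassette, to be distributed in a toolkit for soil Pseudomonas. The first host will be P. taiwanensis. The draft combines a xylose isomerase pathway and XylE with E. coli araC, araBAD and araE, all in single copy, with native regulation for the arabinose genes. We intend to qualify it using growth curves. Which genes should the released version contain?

The choice follows from how a growth curve arises.

1. A population starting at N₀, waiting for a lag L and then growing at rate μ follows ln N = ln N₀ + μ(t − L) during exponential growth. Final density depends mainly on the sugar supplied, so a late endpoint can conceal a long wait.

2. Suppose only a fraction f of the inoculum grows. Then ln N = ln N₀ + ln f + μ(t − L) once its descendants dominate. The apparent lag becomes L + ln(1/f)/μ, while the slope remains μ.

3. Rare mutants can therefore give a poor construct a healthy slope. Because their numbers and times of appearance vary, cultures take off at different times. Qualifying a cassette requires lags from separate clones.

4. This matters for the draft because, in P. taiwanensis with this xylose module, araE causes long, uneven lags on arabinose, even in single copy under its own promoter. Induction probably yields too much AraE. One batch selects mutants with the gene broken, and a glucose check reveals nothing wrong.

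5. A transporter is useful only if the cell needs more uptake. This host already has enough, and araCBAD alone gives prompt growth. The central design step is thus to remove araE and its promoter, keeping araC and araBAD under native regulation.

6. Findings are not uniform across labs, so verify the choice. Grow two or more clones of each version in parallel at the working arabinose concentration for up to a week. Fit ln N = a + μt to the exponential phase, and calculate the apparent lag as (ln N₀ − a)/μ.

7. Other soil isolates may have different uptake capacities and might respond differently to araE, so repeat that comparison in each new host.

Release the xylose module with araCBAD, adding araE only for hosts in which it demonstrably improves growth.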